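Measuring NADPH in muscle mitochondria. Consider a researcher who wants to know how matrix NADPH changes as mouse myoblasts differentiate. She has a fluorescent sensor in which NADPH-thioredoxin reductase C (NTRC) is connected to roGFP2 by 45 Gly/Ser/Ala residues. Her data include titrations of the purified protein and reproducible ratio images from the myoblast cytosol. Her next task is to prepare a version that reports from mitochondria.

Such images arise when NTRC couples NADPH to the redox state of roGFP2, changing its 405/488 nm excitation ratio. The signal describes whichever compartment holds the protein. Simply adding a presequence is unreliable here, because a 45-residue linker can leave the fusion in the cytosol, apparently by hindering import.

The linker should therefore be shortened before stronger presequences or other compositions are tried. Join the human cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. This length supports targeting while preserving the NADPH response. Since the evidence is qualitative and may not extend to every host, build the original length with the same presequence and image both against a mitochondrial marker.

Select a variant that localizes and responds to altered NADPH supply. Give its inactive control the same linker, with serines replacing all four active-site cysteines. Calibrate by full reduction and oxidation in the mitochondria, and include time-matched untreated cells, because nutrient-poor buffer can cause oxidative drift.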